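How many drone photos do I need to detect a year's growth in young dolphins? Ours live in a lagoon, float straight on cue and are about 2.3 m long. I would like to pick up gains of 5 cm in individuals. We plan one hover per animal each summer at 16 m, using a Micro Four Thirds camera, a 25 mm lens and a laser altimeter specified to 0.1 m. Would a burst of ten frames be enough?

Each length inherits the percentage error of its height reading, and frames in a burst largely share that error. Tilt and bad returns from water can make it 0.3–0.4 m despite your specification. From 16 m, that means about 5 cm of dolphin, which is your entire signal.

Change height before adding photos. At 40–50 m, expect a half to a third of the spread, with similar mean accuracy.

With n independent hovers each year and a between-hover standard deviation σ, a change must exceed about 2.8σ/√n to be significant at the 5% level. For an 80% chance of detecting growth g, you need roughly n = 16(σ/g)². If σ is 5 cm, that means sixteen hovers per animal each year. If it is 2.5 cm, four will do.

The expected gain rests on limited evidence, so measure σ by photographing a float of known length in separate hovers at several permitted heights. Calibrate the lens, correct any laser tilt, smooth spurious readings, and recheck bias and landmark visibility each summer.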